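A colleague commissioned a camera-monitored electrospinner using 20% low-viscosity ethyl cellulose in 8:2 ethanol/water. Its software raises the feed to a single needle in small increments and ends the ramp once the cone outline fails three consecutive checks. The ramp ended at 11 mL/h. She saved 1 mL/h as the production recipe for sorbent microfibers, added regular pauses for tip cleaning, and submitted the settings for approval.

Rerun the ramp under manual supervision through 30, 60, 100, and 150 mL/h, continuing even where jetting is erratic. The software assumes that instability only worsens with flow. This formulation can instead recover at 100–150 mL/h, probably because the tip no longer has time to dry. The saved recipe may sacrifice about a hundredfold in output.

The image criterion also needs replacing. During stable fast spinning the cone sits inside the needle, so an outline check would reject good operation. Score the continuity of the jet instead.

Leave the safety interlocks active, provide fume hood extraction, ground the collector, and verify the pump's pressure capacity. Take a ten-minute sample at every rate for vacuum drying, weighing, and electron microscopy. Approve the highest feed that consistently runs steadily and leaves unfused, unbeaded fibers.

The fast samples should be porous and more regular in width than those from 1 mL/h, although the mats will tear more easily. Transfer between instruments is not well established, so her own samples must decide the final setting.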